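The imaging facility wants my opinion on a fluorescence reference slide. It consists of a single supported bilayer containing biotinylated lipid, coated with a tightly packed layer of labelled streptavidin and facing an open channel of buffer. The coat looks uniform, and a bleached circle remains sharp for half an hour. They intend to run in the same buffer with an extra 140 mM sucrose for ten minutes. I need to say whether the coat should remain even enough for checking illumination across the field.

There is only one membrane on this slide, and the streptavidin faces open solution. It bridges nothing, and no vesicle sits above it to lose water.

I pause over that because the other ingredients are familiar. When lipid-anchored linkers hold a vesicle against another membrane, a sucrose step this large can force water into the contact and raise blisters. The bonds get stretched and slide away intact, leaving dark holes even where bleaching suggested they were immobile. That process needs bonds spanning a gap that can be pressurised. Here the sucrose simply flows over the protein, and there are no bridges to stretch.

So I can take the bleaching result at face value. The coat barely rearranges in half an hour, and I expect it to remain uniform for ten minutes. An ordinary slide check will do.

First, I'll take a dark frame and image a fresh, unbleached field in the starting buffer at low illumination. Then I'll introduce the sucrose buffer gently, keeping air out of the line, since a passing bubble can strip a bilayer. I'll check the focus and record the same field with identical settings, once immediately and once at ten minutes.

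After subtracting the dark frame, I'll divide each later image by the starting image. The ratio should be flat across the field. A small overall shift could come from fading or the change of solution, and it won't matter once each image is normalised to its mean. Lastly, I'll average several different fields so that specks on the slide don't enter the illumination map.

My answer to the facility is that they can go ahead with the slide as planned.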